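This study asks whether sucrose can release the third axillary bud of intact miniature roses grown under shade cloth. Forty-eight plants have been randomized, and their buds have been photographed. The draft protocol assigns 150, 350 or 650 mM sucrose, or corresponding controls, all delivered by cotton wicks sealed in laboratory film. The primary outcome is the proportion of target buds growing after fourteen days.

The analysis requires credible doses, so only the 150 mM arm will retain wicks. Sealed cotton can still accumulate sugar crystals at concentrations of at least 300 mM, making failed delivery look like failed bud release.

The 350 and 650 mM arms will keep their concentrations and be fed through the third node's leaf. With only the basal leaflet pair left on, its central stalk (rachis) will be cut and immersed without delay in a 1.5 mL reservoir, refilled as necessary. At the one-week visit, it will be shortened by 0.5 cm and put straight back.

Each arm will be compared with mannitol of the same osmolarity given by the same route. Because the injuries differ, no dose-response curve will span both routes.

Additional plants will receive about 3% of their sucrose as ¹³C-sucrose. On days four and eight, we will sample the bud's internode and both neighbors and calculate δ¹³C (‰) = (R/0.0112372 − 1) × 1000, where R is ¹³C:¹²C. Values above water-fed baselines will indicate stem delivery. Later uptake is not well established, so we will track evaporation-corrected reservoir weights.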